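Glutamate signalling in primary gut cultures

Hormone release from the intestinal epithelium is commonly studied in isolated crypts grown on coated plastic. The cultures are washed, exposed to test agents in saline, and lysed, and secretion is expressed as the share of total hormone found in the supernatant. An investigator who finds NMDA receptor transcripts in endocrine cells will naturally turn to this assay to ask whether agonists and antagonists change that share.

Magnesium matters twice in such an experiment. It blocks the receptor's pore at resting potentials, which invites its removal, but it also appears to keep crypts anchored. In Mg²⁺-free saline, established cultures can soon float away despite ample calcium, although the GLUTag line copes well. The loss can masquerade as stimulation: if half the lysate disappears, a true release of 5% reads as about 9.5%.

All washes should therefore contain 1.2 mM Mg²⁺, as should test solutions until a lower level has proved harmless. No threshold is known, and the evidence is one laboratory's experience. The investigator accordingly subjects spare wells to the entire procedure at 1.2, 0.6, 0.3 and 0.1 mM, counting identical fields at the start and finish. The working concentration is the lowest that preserves attachment, low LDH leakage, basal output and responsiveness to forskolin/IBMX.

Subsequent assays still require an attachment check and centrifuged supernatants. The price of retaining Mg²⁺ is continued partial block, so a failure to respond does not show that functional receptors are absent.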